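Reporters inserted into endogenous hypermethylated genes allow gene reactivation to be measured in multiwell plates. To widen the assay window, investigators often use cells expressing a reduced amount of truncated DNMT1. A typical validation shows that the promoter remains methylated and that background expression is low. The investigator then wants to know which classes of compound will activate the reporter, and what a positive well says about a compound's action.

Such promoters can be methylated yet primed, probably because the defective DNMT1 recruits histone-modifying repressors poorly. Expect EZH2, EED or class I HDAC inhibitors alone to increase expression about tenfold or more without demethylation, with much weaker effects in parental or UHRF1-hypomorphic cells. A positive well therefore does not establish methylation loss. Titrate these inhibitors beside a DNMT1 inhibitor in hypomorphic and parental cells, normalize each line to its own vehicle, and bisulfite-sequence the promoter before classifying hits. Local calibration matters because the evidence covers only one allele and cell background.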